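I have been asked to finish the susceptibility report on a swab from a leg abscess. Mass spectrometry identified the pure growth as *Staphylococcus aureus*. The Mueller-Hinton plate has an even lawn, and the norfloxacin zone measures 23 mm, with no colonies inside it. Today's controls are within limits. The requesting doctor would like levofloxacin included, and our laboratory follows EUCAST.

Most people would compare 23 mm with the 17 mm screening cutoff and infer the levofloxacin result. Before doing so, I want to be sure that the cutoff fits my organism.

The inference can fail when a species naturally gives very wide zones. *Staphylococcus pettenkoferi* centres on about 36 mm, so a resistant isolate can lose more than 10 mm and still clear the line. With that name on my worksheet, 23 mm would make me hold the result and measure a levofloxacin minimum inhibitory concentration.

My isolate is *S. aureus*, however. The screen is well validated in this species, and 23 mm is an ordinary reading for it. Judging it against another species' usual diameter would only delay the report. The culture is pure, the zone is clean and the controls are acceptable, so I have no technical reason to repeat anything either.

I will record a negative norfloxacin screen, report levofloxacin as "susceptible, increased exposure" (I), and send the result today.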